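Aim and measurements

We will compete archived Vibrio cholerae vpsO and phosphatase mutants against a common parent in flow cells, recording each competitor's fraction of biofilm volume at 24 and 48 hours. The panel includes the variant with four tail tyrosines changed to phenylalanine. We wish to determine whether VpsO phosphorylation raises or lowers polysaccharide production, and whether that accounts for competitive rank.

Primary analysis

Direction will be inferred from the parent, dead kinase, phosphatase deletion and double mutant, all with intact tyrosines. We will blot for polysaccharide, VpsO and phosphotyrosine, because competition can conceal reduced production.

The four-site variant will not be pooled with the dead kinase as "unphosphorylated". In at least one background they move oppositely in both competition and output, with the variant producing less and the dead kinase more. Relying on the variant would make an inhibitory modification appear stimulatory. We will therefore analyse it as a separate genotype.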